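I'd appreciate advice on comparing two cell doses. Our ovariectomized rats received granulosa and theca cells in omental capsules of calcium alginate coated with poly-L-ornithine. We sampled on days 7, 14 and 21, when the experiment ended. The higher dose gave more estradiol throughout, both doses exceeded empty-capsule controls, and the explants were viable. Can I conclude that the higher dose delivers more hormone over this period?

Yes, provided the difference holds up statistically. The concern with coated calcium capsules is a selective estradiol decline starting around day 40-60, possibly from changes in the gel. Your experiment finished on day 21, well before that window, and you measured estradiol directly.

Fit the usual repeated-measures model with dose, day and their interaction, treating each rat as the experimental unit. Report the dose difference with its confidence interval. You need no extra crosslinker group. Late performance varies between labs, so check estradiol weekly through day 90 if you ever extend the work.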